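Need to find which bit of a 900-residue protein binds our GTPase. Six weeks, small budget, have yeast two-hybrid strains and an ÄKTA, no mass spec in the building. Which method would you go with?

I'd use yeast two-hybrid with a small set of designed fragments, then confirm the best hit by pull-down. You already have the strains, and neither step needs mass spec.

In week one, use AlphaFold to find domain boundaries and try predicting the complex, treating any interface as a hypothesis. Design eight to twelve overlapping fragments of roughly 150 to 300 residues, cutting in linkers and keeping coiled coils intact. Clone these and the full-length protein as activation-domain fusions by the end of week two.

Use the GTPase as bait, removing any C-terminal prenylation motif so that it can reach the nucleus. Assuming it is Ras-like, include GTP-locked and GDP-favoring mutants, equivalent to Ras Q61L and S17N. Effectors generally prefer the first and exchange factors the second, so wild type alone can miss a real interaction.

In weeks three and four, test the baits against empty prey vector and titrate 3-AT, usually 1 to 25 mM, if you use a HIS3 reporter. Spot dilutions of each pair and read them after three to five days at 30°C. Include a known partner as a positive control, and blot negative fragments before believing them. Start expressing the GST-tagged GTPase meanwhile.

Use the last two weeks for the pull-down. Load the GTPase with GDP or GMP-PNP using EDTA, then add excess magnesium and keep 5 mM in all buffers. Mix 10 to 20 µg on beads with a few micromolar His- or MBP-tagged fragment, wash quickly and run a Coomassie gel beside a GST-only control. Co-elution by gel filtration on the ÄKTA is a nice extra, although weak complexes can fall apart.

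If the bait autoactivates or nothing scores by week four, move the same fragments straight to pull-downs. I'd start there if your protein is membrane-embedded, using its cytoplasmic regions. Putting compatible cloning ends on the primers now makes that switch cheap.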